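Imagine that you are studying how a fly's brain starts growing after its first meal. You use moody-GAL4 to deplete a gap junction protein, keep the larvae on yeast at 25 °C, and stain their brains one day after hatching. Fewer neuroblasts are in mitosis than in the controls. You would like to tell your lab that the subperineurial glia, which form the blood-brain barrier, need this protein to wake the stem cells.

Before you say that, ask where the RNAi went. At this age, expect it in most barrier cells, but also in close to half of the glia bordering the neuropil. That is around fifteen extra cells per hemisphere, and your defect could come from them, from the barrier, or from both. Repeating the experiment with a new hairpin targets them all again.

The evidence for those figures is slim, so look for yourselves. Drive histone-RFP, rear the larvae identically, and stain for Repo at the same age. We use nuclei because tangled membranes are hard to count. Image entire hemispheres, keeping the nerve cord separate. With the red channel hidden, sort the glia by location and shape. Now turn it on. For each subtype, divide red nuclei by total nuclei to get coverage. Then divide red subperineurial nuclei by all red nuclei to get specificity.

Tell your lab about every population with substantial labeling. To go further, protect the neuropil glia with a verified GAL80 line. If the defect persists, you have support for the barrier.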